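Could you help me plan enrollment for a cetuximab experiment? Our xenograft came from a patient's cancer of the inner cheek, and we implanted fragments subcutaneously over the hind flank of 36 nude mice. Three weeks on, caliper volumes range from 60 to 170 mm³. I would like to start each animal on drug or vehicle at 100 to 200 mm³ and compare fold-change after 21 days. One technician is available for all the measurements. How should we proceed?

Go ahead with caliper enrollment and your planned fold-change analysis. A window like yours becomes unsafe when tumors grow within the mouse's cheek, where the jaws also grip muscle and can report about 100 mm³ with almost no tumor present. Such experiments need imaged baselines, or allocation on a fixed day without ratios. Your tissue came from a cheek, but it is growing under flank skin, where its edges can be felt and measured directly.

1. Write down the enrollment window, the day 21 comparison and the humane endpoints from your approved protocol. Decide now how you will handle animals removed early.

2. Have your technician measure two or three times a week. Take the longest diameter and the width perpendicular to it, closing the jaws until they touch without squeezing. Record body weight and skin condition at the same visit.

3. Calculate volume as length × width²/2. A nodule measuring 8 by 6 mm, for example, comes to 144 mm³.

4. Enroll each mouse when it has a distinct, growing nodule within your window. Use that day's volume as its baseline.

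5. Sort the mice that qualify on each day by volume, pair neighbors, and randomly assign one of each pair to cetuximab and the other to vehicle. Assign any unpaired mouse at random too.

6. Have someone else give the doses, so that the technician stays unaware of treatment. Keep earlier readings out of sight during measurement.

7. Divide each animal's day 21 volume by its baseline. Compare the logarithms of these ratios between arms, report any complete regressions separately, and show the individual curves of absolute volume alongside.

Caliper volumes remain estimates, but they are the ordinary and reasonable choice at this site. The graft's origin gives you no reason to book a scanner.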